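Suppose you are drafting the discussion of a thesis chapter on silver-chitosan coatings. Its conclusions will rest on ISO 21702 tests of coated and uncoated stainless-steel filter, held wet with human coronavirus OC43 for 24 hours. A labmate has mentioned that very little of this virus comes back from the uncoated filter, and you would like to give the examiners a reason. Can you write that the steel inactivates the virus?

Write that it probably does, leaving room for slow binding within the mesh. You can state outright that wet contact with bare filter lowers recoverable OC43 by about 4.5 log in a day, whereas plastic loses under 1 log. Support the chapter as follows.

1. Incubate triplicate sterile plastic dishes alongside the bare and coated filters, with identical inoculum, film and timing. They show what survives on an inert surface.
2. Recover virus from extra bare filters immediately. Using mean log₁₀ titres per cm², subtract plastic from this value to obtain natural decay.
3. Subtract bare from plastic. This gives the filter's effect, though it cannot tell destroyed virus from retained virus.
4. Subtract coated from bare for the standard reduction. It measures only improvement over steel, so a value near zero does not show an inactive coating.
5. Subtract coated from plastic, and label this a departure from the standard. It describes the whole article, steel included.

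Present both references if they diverge, and claim a benefit from the coating only where it beats bare filter.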